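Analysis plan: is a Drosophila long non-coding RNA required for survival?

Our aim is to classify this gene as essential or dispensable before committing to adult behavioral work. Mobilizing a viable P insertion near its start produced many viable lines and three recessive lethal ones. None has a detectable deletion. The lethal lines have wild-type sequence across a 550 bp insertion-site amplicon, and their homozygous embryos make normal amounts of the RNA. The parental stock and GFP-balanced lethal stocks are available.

The classification depends on whether the lethal lines are alleles of this gene, which the present data cannot settle. A few bases may have been gained or lost 1–2 kb from a clean excision site without altering RNA abundance. Excluding these lines as background could discard our only evidence of an essential function.

We will first extract DNA from nonfluorescent embryos and sequence overlapping products spanning the promoter, the complete transcribed region and no less than 2 kb either side of the insertion. Normal-sized products will be included. The parental stock and background strain will be sequenced in parallel, and every line-specific change will be retested by independent amplification.

Each lethal will then be crossed to the others, a spanning deficiency and mutants in neighboring genes. We will call the gene essential if lethality maps here and a transgene carrying only this gene rescues it. If lethality maps here without a sequence change, we will extend the window, since these lesions are too poorly documented to set a maximum distance. If it maps elsewhere, essentiality will remain unresolved.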